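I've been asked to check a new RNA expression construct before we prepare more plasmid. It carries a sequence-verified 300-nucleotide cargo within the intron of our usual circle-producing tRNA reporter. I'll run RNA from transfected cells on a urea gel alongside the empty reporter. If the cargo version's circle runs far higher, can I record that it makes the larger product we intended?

A slower circle would need junction sequencing if I were using it to argue that a cut had moved, because a small helix change can slow a tagged fly leucine circle with its junction unchanged. Here we have deliberately put 300 nucleotides inside the intron. The usual cuts already predict a much longer, slower circle, and I'm making no claim about its exact boundaries.

I'll run the two samples side by side as planned. If the circle shows that large shift, I'll record a longer product, consistent with the design, and prepare the plasmid.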